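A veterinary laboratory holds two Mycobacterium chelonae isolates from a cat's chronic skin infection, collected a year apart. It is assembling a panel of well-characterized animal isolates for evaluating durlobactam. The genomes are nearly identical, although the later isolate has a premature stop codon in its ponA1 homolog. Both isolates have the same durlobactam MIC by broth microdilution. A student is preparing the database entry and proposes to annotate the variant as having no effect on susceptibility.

**Which detail should catch the eye?**

The stop codon probably removes PonA1, and susceptibility was measured only in liquid. In the close relative M. abscessus, PonA1 loss can increase the durlobactam MIC more than sixteenfold on agar while shifting it twofold at most in broth. Equal broth values therefore cannot justify the annotation.

**What should the student do?**

The student should test both isolates and a susceptible reference together on 7H10 agar, with twofold dilutions from about 1 to at least 128 mg/L and drug-free wells. Each well receives 15 µL at an OD600 of 0.05. A five-day incubation is a starting point to validate, at about 30 °C for this species. The MIC is the lowest concentration preventing visible growth, with haze scored by a preset rule. An independently repeated rise of fourfold or more indicates reduced susceptibility.

**What can the entry say meanwhile?**

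It should say that the effect is undetermined. The evidence comes from one M. abscessus background, so only comparing formats will show whether M. chelonae behaves likewise.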